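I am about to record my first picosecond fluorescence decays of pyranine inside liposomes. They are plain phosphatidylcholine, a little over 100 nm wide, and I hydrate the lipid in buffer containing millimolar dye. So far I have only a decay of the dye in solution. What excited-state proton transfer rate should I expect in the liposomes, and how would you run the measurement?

Expect about 5 ns⁻¹, roughly half the bulk-water rate of 9 ns⁻¹. Although the lumen is wide and pyranine is hydrophilic, the trapped dye probably interacts with the membrane. Gel-filter just before measuring, because outside dye hides the slowdown. Fit the protonated form's initial decay with the instrument response included, starting at 200 ps. Let that value float, since the evidence for it is limited, and compare it with free dye at matched buffer and pH. Slower transfer does not mean the dye reports surface proton transfer, which requires a lipid-tethered probe.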